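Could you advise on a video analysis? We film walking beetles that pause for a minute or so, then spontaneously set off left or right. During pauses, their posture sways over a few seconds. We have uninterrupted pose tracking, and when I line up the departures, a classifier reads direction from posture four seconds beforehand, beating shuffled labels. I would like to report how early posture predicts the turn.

Those four seconds could simply measure how slowly posture changes. Lining up departures omits every lean that led nowhere, and shuffling cannot reveal that.

Instead, take backward-looking windows at regular times throughout all pauses. Predict left, right or no departure within several horizons, keeping natural frequencies. Claim directional prediction only where posture lowers held-out log loss for direction.

Also simulate equally slow sway, with an independent random gate releasing departures from leaning postures at your observed rate. This concern comes from simple models, so check whether that simulation reproduces your curve.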